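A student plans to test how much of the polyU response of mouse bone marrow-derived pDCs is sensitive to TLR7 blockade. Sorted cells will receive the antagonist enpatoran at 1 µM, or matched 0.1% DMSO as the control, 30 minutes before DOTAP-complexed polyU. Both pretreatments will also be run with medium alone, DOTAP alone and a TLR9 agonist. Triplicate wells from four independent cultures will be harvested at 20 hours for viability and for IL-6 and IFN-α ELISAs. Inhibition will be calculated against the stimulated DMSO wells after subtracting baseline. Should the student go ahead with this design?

PolyU delivered with DOTAP reaches endosomes, where mouse pDCs detect it chiefly through TLR7. Enpatoran inhibits both TLR7 and TLR8, so my first thought is whether its effect would be ambiguous. In human monocytes it could be, but these are sorted mouse pDCs, which express abundant TLR7, and mouse TLR8 responds poorly to such RNA. The compound is active against mouse TLR7, and 1 µM given 30 minutes ahead is a reasonable exposure for a potent, cell-permeable antagonist.

The comparator matters next, because every inhibition value depends on it. DMSO can affect cytokine output, but 0.1% is ordinarily well tolerated and is matched between arms, so the comparison isolates the addition of enpatoran. An extra solvent-free arm would not change that calculation. DOTAP can stress or stimulate cells, but it is being run alone under both pretreatments, as is medium, so carrier effects and drug-induced baseline shifts will be visible and can be subtracted.

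A fall in cytokines could also reflect cell death or a general disturbance of endosomal signalling. Sorted pDCs are fragile over 20 hours, but viability is measured at harvest. The TLR9 agonist addresses the other possibility well, since TLR9 shares the endosomal location and MyD88 pathway. A preserved TLR9 response alongside a reduced polyU response would support selective blockade.

Twenty hours allows both IFN-α and IL-6 to accumulate, and measuring both samples the IRF7 and NF-κB branches. Interferon feedback means that percentage inhibition need not equal the fraction of receptors blocked, and any residual response at one dose would not prove a second sensor. Neither point undermines the stated aim, which asks only how much of the response is sensitive to blockade. Four independent cultures supply the biological replication, each with its own vehicle comparison, while the triplicates dampen well-to-well noise.

The alternative explanations I find plausible are already covered by the controls, so the student should go ahead with the design as written.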